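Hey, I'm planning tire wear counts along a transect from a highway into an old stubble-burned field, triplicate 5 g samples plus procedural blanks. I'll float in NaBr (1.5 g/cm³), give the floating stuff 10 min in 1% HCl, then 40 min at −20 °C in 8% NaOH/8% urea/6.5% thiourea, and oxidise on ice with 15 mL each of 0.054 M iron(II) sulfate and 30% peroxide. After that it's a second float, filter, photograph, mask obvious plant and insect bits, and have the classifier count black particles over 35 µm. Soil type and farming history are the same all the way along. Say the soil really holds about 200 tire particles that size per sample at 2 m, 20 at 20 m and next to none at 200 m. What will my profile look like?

The count includes anything black that floats and survives cleanup. Stubble burning leaves char, much of which can float at 1.5 g/cm³ and withstand dilute acid, cold alkaline urea and chilled Fenton treatment. Masking removes recognisable plant fragments, but small char pieces resemble tire wear. Only a few tens per sample would rival the 20 m signal, and burned soil could plausibly hold hundreds or more, as a rough estimate.

Procedural blanks contain no soil and therefore miss this char. Uniform farming history makes its average similar along the transect, but an added background flattens ratios, and its patchiness survives subtraction. Separately, mineral-encrusted tire particles can exceed 1.5 g/cm³ and sink, shrinking the real roadside excess.

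The profile will probably level off on a substantial false plateau. With an illustrative 300 char particles per sample, even full tire recovery would give about 500, 320 and 300. The 2 m excess may show, but 20 m will likely be indistinguishable from 200 m, falsely suggesting distant transport. Before counting, run burned soil far from roads and tire-spiked soil through the method, and verify a subset of black particles chemically, for example by SEM-EDS or pyrolysis GC-MS.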